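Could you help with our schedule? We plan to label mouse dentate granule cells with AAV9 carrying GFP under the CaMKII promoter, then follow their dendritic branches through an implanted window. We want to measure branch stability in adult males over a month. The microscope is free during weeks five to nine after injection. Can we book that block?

Long residence of a label in living cells is worth considering, because a label that engages their machinery can shift the baseline. In fly pupae, for example, the actin reporter Utrophin-GFP slows migrating fat cells, probably by stabilising their actin.

Your dates also overlap a known hazard. Strong viral expression of the slow calcium indicators GCaMP6s and jGCaMP8s in granule cells can cause generalized seizures, typically at weeks 6–8. Branch changes could then reflect epilepsy. But that requires the indicator, and you are expressing plain GFP, which has no calcium-binding domain. Comparable delivery of GFP does not produce the effect.

For chronic calcium imaging, seizure risk would push you towards GCaMP6f and a low dose. For your structural study, book weeks five to nine, revisit the same dendrites at fixed intervals, and treat each mouse as a replicate.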